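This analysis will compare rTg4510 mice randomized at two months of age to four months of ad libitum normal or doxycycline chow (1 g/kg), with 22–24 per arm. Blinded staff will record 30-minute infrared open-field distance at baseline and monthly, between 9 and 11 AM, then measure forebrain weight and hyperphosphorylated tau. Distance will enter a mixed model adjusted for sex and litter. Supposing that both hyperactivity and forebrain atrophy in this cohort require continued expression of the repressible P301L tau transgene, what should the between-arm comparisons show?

I first ask what doxycycline does besides stopping the tetracycline transactivator from driving tau. At 1 g/kg of chow, intake is roughly 100–150 mg/kg daily, enough to alter gut flora and perhaps dampen microglial activity. To mimic transgene suppression, though, it would have to sedate the mice substantially or prevent a large loss of forebrain tissue by itself. Mice generally tolerate doxycycline chow well, its brain penetration is limited, and any direct effects should be small beside the marked rTg4510 phenotype. Nontransgenic littermates on both diets would measure that contribution, but I would not expect it to change the answer.

The chow itself might taste different and briefly reduce intake. However, brain weight is well protected against modest dietary changes at this age, and undernutrition would tend to lower it, opposing the rescue. The infrared beams, arena and handling are shared by both arms, and repeated testing should cause some habituation in each.

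Starting at two months precedes most tangle formation and neuronal loss, so even incomplete suppression comes early enough. I expect similar baseline distances, followed by increasing hyperactivity on normal chow and much lower, flatter activity on doxycycline. This should appear as a diet-by-time interaction, clearest at about four to six months of age. At six months, the doxycycline arm should have heavier forebrains and substantially less hyperphosphorylated tau, although some will remain because repression is leaky.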